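Collect early after inducible knockout in spermatocytes

After tamoxifen-induced deletion of a gene that spermatocytes need, waiting for a more complete knockout can cost you the cells you want to study. In mice with Hnrnpa2b1 deleted by Ddx4-CreERT2, depletion is poor when dosing ends, yet most spermatocytes lack the protein two days later. Late pachytene numbers are still near normal on day 2, but fall to about a quarter by day 4 and almost nothing by day 6. By then, most remaining pachytene cells contain the protein. A late harvest therefore yields few deficient pachytene cells. Watch for this whenever you induce a knockout to stain, sort or profile meiotic cells that may depend on the gene.

The population shrinks because deficient spermatocytes die by apoptosis, mainly in late pachytene. A likely explanation for the protein-positive remainder is that deficient precursors arrest in zygotene, leaving pachytene to cells that escaped deletion. Alternatively, those cells may carry the deletion but not yet have lost the protein.

Either way, collect at the earliest time with adequate depletion, before the target cells collapse. For adults of this model, that is day 2 after the last of five daily injections of 2 mg tamoxifen per 30 g body weight. Day 0 gives too little depletion, and day 4 onward gives too few late meiotic cells. On day 2, deletion is incomplete, apoptosis has begun and diplotene numbers are slightly down, so confirm depletion in the mice you use.

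The return to mostly protein-positive cells applies to pachytene as a whole. Zygotene cells remain depleted on day 6, and protein loss is still seen among the few late pachytene cells. Whole-testis protein keeps falling, but that mixes depletion with cell loss, so do not choose your day from a whole-testis blot. Rapid death of deficient spermatocytes occurs in the juvenile first wave as well as in adults.

Other genes and drivers may have different windows, so treat day 2 as a first guess and check before committing a cohort. Stain sections from two or three knockouts and tamoxifen-treated controls on days 0, 2, 4 and 6 for your protein, SYCP3 and H1t. Stage the tubules with peanut agglutinin, count target cells per tubule, and score the protein-negative fraction at each meiotic stage, extending the series if depletion is still poor.

Collect on the earliest day when most target cells lack the protein and enough of them remain.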